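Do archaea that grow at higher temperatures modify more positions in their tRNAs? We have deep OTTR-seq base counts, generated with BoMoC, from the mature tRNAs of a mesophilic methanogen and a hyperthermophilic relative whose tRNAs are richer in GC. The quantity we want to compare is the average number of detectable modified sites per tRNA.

Each tally contains real sites plus false calls. Expected false calls equal the sum, over bases, of unmodified positions multiplied by their chance of passing. At 5%, that chance is substantially higher for G/C, so GC richness can masquerade as thermal adaptation. Significance cannot prevent this, because depth makes consistently noisy sites significant.

Therefore count sites **above 10% for G/C and above 5% for A/U**, also requiring Benjamini–Hochberg adjusted p < 0.05 against that base's 75th-percentile rate. Tally weaker significant sites separately as moderate-confidence. Check these empirical cutoffs against each species' plotted background before comparing.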